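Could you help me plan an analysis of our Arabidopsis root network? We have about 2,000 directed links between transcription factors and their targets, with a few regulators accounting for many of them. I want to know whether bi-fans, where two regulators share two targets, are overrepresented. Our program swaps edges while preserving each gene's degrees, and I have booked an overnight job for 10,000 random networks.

Book at least four jobs, each with its own seed, and have them save the subgraph counts for every network. Swapping can dwell among near-identical arrangements, so one job may produce a deceptively narrow baseline and an impressive p-value that the next job fails to reproduce.

Before submitting, look up the program's statistic. It may be bi-fans divided by all connected four-gene subgraphs, called concentration. Because swaps move the denominator, this can contradict the plain count. Commit to one as primary, obtain both, and describe high concentration as a larger share of subgraphs.

In the morning, put the four histograms side by side with their means, standard deviations and verdicts. Should they disagree, raise the swaps preceding and separating samples and resubmit. If they never settle, significance remains undetermined.

For each job, take the number of networks matching or beating your observation, add one, and divide by 10,001. Correlation limits how small a value you can trust. Publish the range across jobs with the fold enrichment, statistic and swap settings.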